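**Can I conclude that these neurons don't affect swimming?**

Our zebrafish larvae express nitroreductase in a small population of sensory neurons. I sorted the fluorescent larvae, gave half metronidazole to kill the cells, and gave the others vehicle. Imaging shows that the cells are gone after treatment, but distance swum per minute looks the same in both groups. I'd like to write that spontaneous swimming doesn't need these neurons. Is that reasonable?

**Best answer**

Matching groups can arise in two ways: the cells don't matter, or they were already working poorly in both groups. All your larvae express the enzyme, so your comparison captures only what the drug adds.

The precedent is in C. elegans, where touch-neuron miniSOG can hamper crawling before any illumination. There, one checks dark carriers against transgene-free worms, using undisturbed hermaphrodites on food. Findings differ among labs and may not extend to fish, so test your line.

Keep the noncarrier clutchmates, and give both genotypes drug or vehicle. Record under quiet conditions in which a known sluggish control is visibly slow. Then calculate these differences, with confidence intervals allowing for clutch, plate, and day:

1. Subtract vehicle noncarriers from vehicle carriers. This is the crucial check.
2. Subtract vehicle noncarriers from treated noncarriers to get the drug effect.
3. Subtract that drug effect from your original treated-minus-vehicle difference.

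If vehicle carriers already swim less, your null is inconclusive. Try an independent or weaker line, since the insertion could be responsible. If all four groups agree closely, your null carries weight.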